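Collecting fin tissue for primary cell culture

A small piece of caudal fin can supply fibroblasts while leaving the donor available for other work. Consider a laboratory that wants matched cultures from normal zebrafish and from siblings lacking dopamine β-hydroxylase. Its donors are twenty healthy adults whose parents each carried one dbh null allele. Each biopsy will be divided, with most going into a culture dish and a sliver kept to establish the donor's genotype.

Anesthetize every donor, from the first onward, in buffered tricaine at 0.08 mg/ml (2 ml of 4 mg/ml stock plus 98 ml of system water). Adult dbh homozygotes survive this concentration, whereas the customary 0.16 mg/ml often kills them, and they cannot be picked out by eye. Allow extra time for induction without strengthening the bath. Because this value reflects a single laboratory's experience, monitor donors through the next morning and genotype any that die. Choose heterozygotes for later breeding, as homozygotes sometimes die during or soon after spawning.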